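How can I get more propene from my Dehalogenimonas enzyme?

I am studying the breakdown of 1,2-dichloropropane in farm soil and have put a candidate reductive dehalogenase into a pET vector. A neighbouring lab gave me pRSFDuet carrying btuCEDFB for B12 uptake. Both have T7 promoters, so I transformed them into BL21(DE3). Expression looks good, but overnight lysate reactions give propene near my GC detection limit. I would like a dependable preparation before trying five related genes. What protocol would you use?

I would put the dehalogenase behind trc and switch to DH5α. BL21(DE3) can make abundant protein with little activity, and changing the host alone can bring a severalfold improvement. DH5α can come out ahead even without an uptake plasmid.

Keep your helper, though. Its T7 promoters do not commit you to a DE3 strain, and in DH5α it can roughly double both cobalt content and activity. Leaky transcription from its many copies is a plausible but unverified reason.

1. Transform DH5α with the trc construct and helper, checking that their origins are compatible and their resistance markers differ.
2. Prepare two controls: BL21(DE3) with those same plasmids, and DH5α with empty pRSFDuet replacing the helper. Do this first with a dehalogenase whose substrate is known.
3. Grow with aeration in rich medium. Add hydroxocobalamin to 1 µM when OD600 is 0.4–0.6.
4. At OD600 0.8–1.0, chill the cultures, purge them with nitrogen, and supplement with iron and cysteine. Induce at 15 °C overnight with 1 mM IPTG.
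5. Harvest, lyse and assay without oxygen, using titanium(III) citrate as reductant and methyl viologen as mediator. Pick the system giving the most product per amount of cells, regardless of band intensity.
6. Run your candidates in that system. Treat any earlier negatives as unresolved.
7. Purify each enzyme anoxically and measure its cofactors. A complete molecule has one cobalt, eight irons and eight acid-labile sulfides. Occupancy is moles of cobalt divided by moles of enzyme, and it can range from about a tenth to nearly full for different enzymes made the same way.
8. Divide specific activity by occupancy. If the answer holds steady across conditions, cobalamin loading probably accounts for the differences.

The host preference has a narrow evidence base and says nothing about K-12 DE3 strains, so do run the controls. If you can borrow a strain engineered for iron-sulfur assembly, try that first, since it may do far better than either stock host.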